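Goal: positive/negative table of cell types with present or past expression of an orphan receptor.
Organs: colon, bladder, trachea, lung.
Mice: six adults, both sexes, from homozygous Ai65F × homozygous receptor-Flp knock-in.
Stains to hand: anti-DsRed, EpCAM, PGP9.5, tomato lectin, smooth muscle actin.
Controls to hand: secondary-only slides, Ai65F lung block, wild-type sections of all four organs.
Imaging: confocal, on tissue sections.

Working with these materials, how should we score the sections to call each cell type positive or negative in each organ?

A red or anti-DsRed-positive cell contains tdTomato, once background is excluded. You want that to mean the receptor locus was active, made Flp, and removed the stop cassette in that cell or an ancestor. Permanent labelling suits your goal, since past expression counts. But the inference also requires that Ai65F make no detectable tdTomato in that cell type without Flp.

Secondary-only slides address nonspecific secondary binding, and wild-type sections stained alongside address autofluorescence and anti-DsRed cross-reactivity. Neither tests reporter leak, since wild-type mice have no reporter. Inheritance of an allele already recombined by Flp is not a concern in this cross, because reporter and recombinase come from separate parents. However, with both parents homozygous, every pup carries both alleles, so there are no Flp-negative littermates.

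That leaves the Ai65F lung block, which answers the question for lung alone. The stop cassette sits behind a strong CAG promoter whose output varies among cell types, and antibody amplification can make slight read-through look convincing. A clean lung cannot vouch for bladder detrusor, colonic muscle or enteric neurons. Leak there is a risk rather than a certainty, but it would repeat in all six mice and both sexes, looking just like reproducible receptor expression.

So you need one addition to your materials: colon, bladder and trachea from an Ai65F-only adult, perhaps a retired breeder from this cross. Stain and image them with the lung block under the same settings as the experimental sections. A homozygote carries twice the reporter dose, which makes it a conservative control.

Then score tdTomato within individual cells in confocal stacks, using EpCAM for epithelium, PGP9.5 for neurons and neuroendocrine cells, lectin with vessel morphology for endothelium, and actin for smooth muscle. Call a type positive where labelling reproducibly exceeds that of the same type in the same reporter-only organ, and negative where adequately sampled cells stay at background. Where the control shows comparable labelling, enter it as indeterminate. You can finalise lung now, while positives in the other three organs await that comparison.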